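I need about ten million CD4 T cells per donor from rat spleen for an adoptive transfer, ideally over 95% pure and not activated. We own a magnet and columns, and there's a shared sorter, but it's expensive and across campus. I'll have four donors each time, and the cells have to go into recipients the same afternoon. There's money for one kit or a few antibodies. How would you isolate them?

I'd buy a rat CD4 T cell negative selection kit and use your magnet, checking first that it suits your columns and covers the total cell number. It leaves the cells untouched, and four spleens can be done in about three hours. Expect roughly 90 to 95% purity, sometimes better. If your system has no such kit, ask about a pan T cell depletion kit supplemented with anti-CD8 in a matching format.

A spleen usually gives at least 200 million leukocytes, about 20 to 30% of them CD4 T cells. Starting with 150 million per donor should therefore cover you even at 50% recovery. Mash through a 70 µm strainer, lyse red cells briefly, and count. Work in cold, sterile PBS with 0.5% BSA and 2 mM EDTA, scale the reagents to cell number, and filter again before loading. Stay below column capacity, remembering that most cells will be retained. Passing the flow-through over a fresh column is the easiest way to gain purity.

Check an aliquot for CD3, CD4 and viability. Count only cells positive for both markers as CD4 T cells, since rat monocytes and most rat marginal zone B cells also carry CD4. Wash twice into plain PBS, keep the cells on ice, and filter just before injecting, ideally within two hours. Do one practice run on spare tissue before committing recipients.

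If you already have anti-mouse IgG beads, a homemade depletion mix is cheaper over many runs. Use OX-8 for CD8, OX-33 for B cells, OX-42 for myeloid cells and anti-CD161 for NK cells, allowing time to titrate them. CD4 positive selection is simple, but it brings along monocytes and probably many marginal zone B cells, and leaves antibody on the cells. I'd use the sorter only if 95% is a strict cutoff your pilot misses, or you need a subset such as naive cells. Even then, enrich magnetically first, because sorting forty million cells from whole spleen would consume the afternoon.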